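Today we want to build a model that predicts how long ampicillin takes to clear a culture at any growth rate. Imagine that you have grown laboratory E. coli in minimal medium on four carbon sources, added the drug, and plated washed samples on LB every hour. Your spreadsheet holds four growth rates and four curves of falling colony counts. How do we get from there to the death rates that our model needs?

You will be tempted to fit the slopes straight away. But to make a colony, a cell must survive both the drug and the move to rich agar. A cell with a weakened wall can manage the first and fail the second. In fast cultures this can lower the count some fiftyfold, while slow cultures may lose almost nothing. Your model would then exaggerate the dependence on growth rate and predict clearance while viable cells remained.

So we first collect counts by most probable number. At time zero and each later point, wash a sample and bring it back to its original volume in the medium it was treated in, minus the drug. That choice of medium matters most, because LB broth would still impose a nutrient shift.

Using that medium, prepare three or more tenfold series, long enough to end in sterile wells. Keep them at the growth temperature, guard against evaporation, and wait until no further wells become turbid. Budget for a lag and roughly 28 doublings, which is about six days if a doubling takes five hours.

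Now solve Σ[pᵢvᵢ/(1 − exp(−λvᵢ))] = Σnᵢvᵢ. Here nᵢ is the number of wells at dilution i, pᵢ is the number that grew, and vᵢ is the millilitres of original sample left in each. The solution, λ, is viable cells per millilitre. Divide by λ at time zero, and fit the natural logarithm of that fraction against time. Where the decline is straight, its negative slope is your death rate.

Carry the uncertainty into the fit. It is about 0.58/√n in log₁₀ units per count, so similar rates need extra wells and independent cultures to separate them.

Finally, plate those same suspensions. The two counts should match before treatment, and you may keep the plate data wherever they still match afterward. Check all four carbon sources, and watch regrowth under a microscope if you can. Please don't simply multiply by fifty. That rough size has narrow support, and the mechanism is unproven.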